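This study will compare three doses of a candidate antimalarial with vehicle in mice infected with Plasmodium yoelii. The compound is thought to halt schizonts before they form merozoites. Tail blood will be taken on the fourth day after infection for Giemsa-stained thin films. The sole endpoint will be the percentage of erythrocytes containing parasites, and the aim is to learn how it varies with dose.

Reading a single stain is routine, but it can mislead when the outcome is the number of nuclei in arrested schizonts. In the Plasmodium berghei pbsip2 conditional knockout, a defect that appears severe in Giemsa nuclear counts can appear slight when Hoechst foci are taken for nuclei. That would justify checking both stains if this study were measuring nuclear division.

Our endpoint requires only a decision on whether each erythrocyte is infected. An infected cell enters the tally once, regardless of how many nuclei or DNA foci lie within it, so the discrepancy has no bearing on the result.

A reader unaware of treatment will examine a fixed number of erythrocytes per film, using the same rule for selecting fields throughout. Parasitaemia will be calculated as 100 × infected erythrocytes ÷ all erythrocytes examined. Each mouse will contribute one value, and each dose group will be compared with the vehicle group, with a confidence interval for the difference. The analysis will use the Giemsa films alone.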